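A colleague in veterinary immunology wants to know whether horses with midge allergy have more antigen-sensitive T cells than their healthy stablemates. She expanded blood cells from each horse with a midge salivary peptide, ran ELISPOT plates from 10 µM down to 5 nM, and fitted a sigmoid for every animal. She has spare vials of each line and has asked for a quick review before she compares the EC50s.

Bulk-grown lines contain many clones, and the most numerous responders set the midpoint. A small population that is a thousand times more sensitive hardly shifts it, instead leaving a shallow tail of spots at low doses. Her dilutions may end before such a tail does, and her fit would smooth over whatever part was captured. Matching EC50s would thus leave her question open. I recommend a rerun as follows.

1. Test all lines at the same stage of growth, such as the first doubling, and verify that peptide-specific cells are similarly frequent.
2. Extend the range to about five logs under the midpoint, which is the essential change. For an EC50 near 1 µM, use 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM. Go further if pilot lines still respond at the end.
3. Begin with duplicate wells of 30,000 cells and several wells without peptide. A few percent of the peak response must be countable.
4. Commit beforehand to scoring each horse by the weakest dose that yields twice background or more in raw counts. To guard against stray spots, also require about five extra spots and positive wells at the preceding, stronger doses.
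5. Compare allergic and healthy horses by Mann–Whitney test, tying any lines that never turn negative. Show the raw curves and list EC50s as supporting information.
6. Rule out magnitude as the explanation. Allergic horses might simply have more responding cells, and doubling the response can roughly halve the last positive dose. Confirm comparable backgrounds, then see whether the tails persist with every curve scaled to its own top.
7. Repeat a subset. If suitable peptide–MHC tetramers exist, dilute those too, finding the lowest concentration that stains twice as many cells as a control tetramer.

The evidence behind this approach is slim and comes from human cells. Her extended curves will show whether these horses have tails at all.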